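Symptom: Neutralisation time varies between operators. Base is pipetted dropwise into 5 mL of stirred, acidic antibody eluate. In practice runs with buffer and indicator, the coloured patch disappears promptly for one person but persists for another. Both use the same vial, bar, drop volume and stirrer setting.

Remedy: Check how far above the liquid each person holds the tip. Drops falling a few centimetres can blend five to eight times sooner than drops released at the surface. Doubling the rpm gives roughly three- to fivefold, so matching the dial alone is insufficient. With sluggish stirring, the fall may achieve nothing. Time the colour change at three clamped heights, each at three speeds, with four repeats. Adopt a pairing whose advantage exceeds the scatter, and record both settings. These factors rest on one vessel geometry, so confirm them in yours.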